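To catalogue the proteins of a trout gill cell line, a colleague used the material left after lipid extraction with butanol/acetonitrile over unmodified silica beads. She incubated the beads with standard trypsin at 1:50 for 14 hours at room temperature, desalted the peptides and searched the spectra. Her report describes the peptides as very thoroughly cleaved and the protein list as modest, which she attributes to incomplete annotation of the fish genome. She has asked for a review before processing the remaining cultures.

The digest should be examined before the annotation takes the blame. Thorough cleavage shows that the peptides which reached the instrument were well cut. It leaves open how much aggregated protein never came off the silica, and an overnight room-temperature digest can excel on this score while producing the shortest protein list.

She should repeat the preparation with heat-stable rapid trypsin, which may lengthen the list by about a quarter. For 100 µg of protein, the beads go into 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Enzyme is added at 1:10, followed by 40 minutes at 60 °C and 1,000 rpm. The recovered supernatant then receives 50 µL of 2.5% trifluoroacetic acid before desalting.

The benefit is not established across cell types, so she should divide one harvest into eight equal portions and give four to each protocol. Searching them all against the same database holds annotation constant. She should keep whichever protocol delivers more proteins and peptides, fuller sequence coverage and consistent quantities.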